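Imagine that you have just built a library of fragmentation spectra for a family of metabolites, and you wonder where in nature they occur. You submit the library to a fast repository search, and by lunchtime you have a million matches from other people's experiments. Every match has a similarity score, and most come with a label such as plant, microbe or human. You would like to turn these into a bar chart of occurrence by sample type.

The speed is what would catch a mass spectrometrist's attention. Such searches use an index of simplified spectra, and simplifying probably discards the very peaks that would expose a wrong match. What you have by lunchtime is therefore a list of candidates. If your family shares a few dominant fragments, as many as nine in ten might fail. That figure is poorly established across chemistries, so track survival for each query.

Could you just inspect twenty mirror plots? You might notice trouble, but the other errors would stay in your chart.

Instead, retrieve every original spectrum, leave out those unavailable, and score again. Pair peaks within, say, 0.02 daltons, using each only once. Scale intensities consistently, multiply the paired ones and add the products. Divide by the square root of the product of each spectrum's summed squared intensities, including every unpaired peak. Begin by keeping scores above 0.7 with at least three matched ions.

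Only then should you count. Even so, isomers may pass, real but noisy spectra may fail, and important matches still need standards.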